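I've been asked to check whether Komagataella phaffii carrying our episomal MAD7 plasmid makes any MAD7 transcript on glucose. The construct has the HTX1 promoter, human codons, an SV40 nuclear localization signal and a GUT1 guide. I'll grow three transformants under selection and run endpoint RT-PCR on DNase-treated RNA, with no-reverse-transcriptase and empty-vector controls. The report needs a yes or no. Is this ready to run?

Plasmid DNA could give a false band, but the DNase treatment and the control without reverse transcriptase cover that.

The construct does resemble a design borrowed from Cas9, and accessories that suit one protein can disappoint with another. In this yeast, MAD7 with SV40 usually yields few mutants. The Set7 signal generally does much better, though how much depends on the exact coding sequence. That matters whenever an answer rests on edited colonies.

My answer rests on RNA from this particular plasmid. It may well edit badly, but a transcript is present or absent whether or not GUT1 ends up disrupted. Rebuilding would only leave me testing a different construct. I'll run the three cultures and both controls as written, and report a correctly sized band, absent from the controls, as evidence of transcription.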